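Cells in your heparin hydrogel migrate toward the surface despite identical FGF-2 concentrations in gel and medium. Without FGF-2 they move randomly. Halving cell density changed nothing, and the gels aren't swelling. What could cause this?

Most likely the heparin is binding the FGF-2. The total concentrations match, but the free concentration inside the gel is much lower, so the medium acts as a source and creates a gradient near the surface. The lack of a density effect argues against consumption by the cells or oxygen depletion.

I would consider these causes, in order:

1. Heparin is sequestering the FGF-2. Equilibrate the gel against the working concentration, replacing the bath until it stops losing FGF-2. This can take days, so use thin gels, or measure partitioning in cell-free gels and load enough extra to match the free concentrations.
2. The encapsulated FGF-2 is losing activity. Radicals or reactive crosslinkers can damage it during gelation, leaving the medium more potent. Add it after crosslinking or use gentler chemistry.
3. FGF-2 is only increasing motility, revealing a bias in stiffness or porosity near the surface. If so, cast between nonadhesive plates and analyze cells well away from the boundaries.

The quickest check is to put cell-free gels, loaded as usual, in a small volume of matched medium and measure the bath by ELISA at 0, 4 and 24 hours. Include wells with no gel and with heparin-free gel, since FGF-2 sticks to plastic and is unstable at 37 °C. Low-binding tubes and 0.1% BSA help. Extra depletion with the heparin gel points to binding.

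Alongside that, keep the gel loading fixed and track cells with the bath at zero, one tenth, one third and the full concentration. If the bias fades or reverses as the bath concentration falls, you have a chemical gradient, and the crossover gives you a working balance point. If cells head outward at every level where they are motile, look at gel structure.

Meanwhile, don't subtract this movement from a gradient result as background, because you may be removing real chemotaxis. Judge direction against the gels without FGF-2.

Should balancing prove impractical, use a heparin-free gel of similar stiffness for your uniform control, adding a little soluble heparin to both gel and medium to support signaling.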